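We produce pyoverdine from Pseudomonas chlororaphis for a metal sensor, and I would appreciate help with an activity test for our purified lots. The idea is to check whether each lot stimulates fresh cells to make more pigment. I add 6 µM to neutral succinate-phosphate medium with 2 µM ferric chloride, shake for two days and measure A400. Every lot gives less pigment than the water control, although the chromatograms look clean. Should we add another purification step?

Hold off on purification, because perfectly good pyoverdine could give this result. Your water control is probably short of available iron and making pigment at a high rate. A functional lot brings it iron and lowers that output, concealing any stimulation.

Rebuild the assay around freshly dissolved ferrous sulfate. At the same 2 µM, it can keep background production off for two days in aerated medium, without a chelator. Its tendency to oxidize is no reason to treat it as equivalent to ferric chloride.

1. Leave iron out of your pH 7 phosphate medium, use 4 g/L succinic acid, and dispense into acid-washed glass.
2. Add each lot at 1, 6 and 10 µM, with replicated water controls. Doing this first lets the pigment capture iron before it precipitates.
3. Weigh 27.8 mg FeSO₄·7H₂O into 100 mL water immediately before use. Filter at 0.2 µm and add 200 µL per 100 mL of medium. Run your old ferric version beside it.
4. Seed lightly and give the flasks two days of shaking at room temperature.
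5. Measure cell-free A400 over 1 cm. Dividing by 0.019 gives total pigment in µM, and subtracting the dose gives the amount newly made.
6. Accept a run only if the ferrous water controls grow and remain almost pigment-free. If they color, determine the lowest repressing iron concentration and use that.
7. Confirm repression by 1 µM iron alone, the amount left unbound at the lowest dose. Stimulation at that dose is then hard to attribute to iron withholding.

If a mutant lacking the native pyoverdine receptor is available, find a foreign pyoverdine that supports its growth and use it to control for iron delivery. Unusable pigments cause induction by starvation.

These conditions have narrow support, from a single P. putida strain, so establish that your organism responds before judging lots. The response may also plateau at low doses, making it a poor measure of potency.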